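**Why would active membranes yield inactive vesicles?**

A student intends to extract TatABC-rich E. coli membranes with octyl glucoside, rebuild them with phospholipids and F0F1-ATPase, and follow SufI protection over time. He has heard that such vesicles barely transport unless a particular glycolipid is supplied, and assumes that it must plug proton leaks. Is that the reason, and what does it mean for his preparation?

The vesicles are indeed essentially inactive until the glycolipid, MPIase, is added, which restores roughly the low activity of inverted membrane vesicles. How it works is unsettled. It may recruit precursors, though better sealing or a stronger proton gradient is also possible. Its hydrophilic glycan might explain why extracts supply too little.

The preparation is the same whichever explanation holds. He should fuse in liposomes delivering purified MPIase and diacylglycerol at 5% each of final phospholipid, then count all protected SufI, including the uncleaved precursor that these vesicles accumulate.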